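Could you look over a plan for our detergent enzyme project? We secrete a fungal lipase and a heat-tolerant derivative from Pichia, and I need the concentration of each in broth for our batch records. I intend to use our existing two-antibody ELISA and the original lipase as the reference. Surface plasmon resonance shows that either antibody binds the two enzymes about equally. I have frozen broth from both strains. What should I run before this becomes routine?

Your readings arise from two successive events: one antibody captures the lipase, and the other binds the captured molecule. The curve converts that signal to mass on the assumption that sample and reference respond alike. Your resonance measurements tested each antibody separately, so they leave that assumption open. A derivative can read around a quarter of its true concentration, possibly through a shape change on capture, and still dilute linearly. Evidence on how often this happens is sparse, and yours could read high or correctly.

Start by purifying both enzymes from your own Pichia process, since glycosylation may affect antibody access. Establish their concentrations by A280. Titrate them together on a plate in broth from an empty-vector strain, fit four-parameter logistic curves, and confirm parallelism.

For the derivative, calculate r = result against the original lipase / known concentration. Use its own standard for batch records unless r meets your tolerance around one at every usable dilution. Finish by recovering about five spike levels over several days. Until then, compare batches by stained-gel densitometry.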